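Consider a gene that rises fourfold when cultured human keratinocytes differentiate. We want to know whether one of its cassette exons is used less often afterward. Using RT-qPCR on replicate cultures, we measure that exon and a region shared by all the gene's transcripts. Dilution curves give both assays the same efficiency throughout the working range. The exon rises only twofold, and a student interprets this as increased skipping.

Apparent skipping in an induced gene can be false when the gene measurement exaggerates changes relative to the exon measurement. On exon arrays, pairing IterPLIER genes with PLIER exons does this, so we use RMA for both and check that the splicing index does not track gene fold change.

Here, the matching dilution curves tell us that both assays respond equally, so expression cancels properly. Subtract the log2 changes as usual: one minus two gives minus one. Relative inclusion has halved, and the student's reading is right.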